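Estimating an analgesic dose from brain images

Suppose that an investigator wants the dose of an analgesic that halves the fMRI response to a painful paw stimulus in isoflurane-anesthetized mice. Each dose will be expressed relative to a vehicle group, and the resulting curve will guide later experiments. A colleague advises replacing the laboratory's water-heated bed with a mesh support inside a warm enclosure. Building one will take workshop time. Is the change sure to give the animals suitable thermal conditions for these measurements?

Yes, for the trunk. Suspending the mouse in evenly warmed air eliminates hot contact and keeps trunk skin close to its awake temperature. The scalp remains slightly cool, even under a heated head coil.

Without the change, a bed that maintains normal rectal temperature can reach 45 °C or more where the belly lies over the pipes, while the back sits near 35 °C. The severity depends strongly on the bed, and the rectal probe gives no warning. Because sustained heat can mask brief pain elsewhere, such contact might alter the vehicle response on which the whole dose curve rests, although that effect has not been demonstrated.

Build the chamber with a grid for the animal and two water baths, one for the floor and one for the shell. Bring the air to 36.0 °C. Calibrate thin fiber-optic probes inside the magnet, where they can read several degrees low, and hold the rectum, back and belly at 36.3 ± 0.5 °C. Collect the vehicle group and every dose under these conditions.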